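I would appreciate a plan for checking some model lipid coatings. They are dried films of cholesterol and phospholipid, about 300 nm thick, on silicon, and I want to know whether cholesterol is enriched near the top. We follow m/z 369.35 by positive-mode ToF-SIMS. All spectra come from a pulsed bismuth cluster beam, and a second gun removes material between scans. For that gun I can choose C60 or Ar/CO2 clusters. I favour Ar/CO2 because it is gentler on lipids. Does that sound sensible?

The usual choice is the gentler beam, and its weakness is that less fragmentation need not mean more counts. That matters when the beam itself generates the signal in a single low-dose pass, as in positive-mode imaging of dried brain, where Ar/CO2 gives less cholesterol signal than C60.

In your experiment, bismuth generates every recorded ion. The second gun only has to remove material while leaving the next layer as intact as possible, and large gas clusters do that well. Use Ar/CO2 and run an ordinary depth profile.

1. Measure the thickness of a companion film by ellipsometry or by profilometry across a scratch.

2. Calibrate the mass scale and select m/z 369.35, a characteristic phospholipid peak and a silicon peak. Check that none saturates the detector.

3. Load your facility's standard Ar/CO2 settings for organic films. Choose an etch interval that gives several dozen cycles before you reach the substrate.

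4. Make the crater about three times as wide as the analysed area, and analyse its centre to avoid the walls. Use charge compensation if needed.

5. Keep the bismuth dose per cycle low, so that each etch clears the damage left by the preceding scan.

6. Alternate analysis and etching until the lipid signals fall and silicon levels off. Convert etch dose to approximate depth using the measured thickness, remembering that this assumes a constant erosion rate.

7. Repeat at about three fresh positions per coating. Keep temperature and time under vacuum consistent, because cholesterol can migrate or be lost there.

8. Plot the cholesterol-to-phospholipid signal ratio against depth. Treat the first few cycles cautiously, since ion yields can change as etching begins.

A reproducibly higher ratio near the top, extending beyond those first cycles, supports enrichment. To express it as a concentration, calibrate against mixtures of known composition.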